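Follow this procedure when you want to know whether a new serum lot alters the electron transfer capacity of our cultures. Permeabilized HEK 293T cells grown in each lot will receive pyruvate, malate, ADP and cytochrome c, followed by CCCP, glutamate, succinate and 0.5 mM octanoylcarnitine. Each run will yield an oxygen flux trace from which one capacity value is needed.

1. Titrate CCCP gradually until flux peaks, because either too little or too much gives a low capacity.

2. Add glutamate and succinate so that both NADH-linked and succinate pathways are supplied.

3. Inject octanoylcarnitine as scheduled. Adding it after uncoupling may reduce flux in human platelets and blood mononuclear cells, but these are HEK 293T cells, where the step remains appropriate. It does not raise their rate at this point and is not known to lower it.

4. Take the final steady flux as capacity, and compare serum lots per million cells.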